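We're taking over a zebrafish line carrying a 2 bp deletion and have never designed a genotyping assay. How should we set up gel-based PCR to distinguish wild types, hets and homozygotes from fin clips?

Use PCR followed by a restriction digest, since agarose won't resolve 2 bp. Check whether the deletion creates or destroys a site, and amplify 200 to 300 bp with that site off centre. If it doesn't, design a mismatched primer with dCAPS Finder or indCAPS to create one in a 100 to 150 bp product.

Heat clips in 50 µl of 50 mM NaOH at 95 °C for 15 minutes, then add 5 µl of 1 M Tris pH 8. Amplify 1 µl for 35 cycles, digest for two hours and run on 3% agarose. The homozygous genotypes give cut or uncut product, and hets give both.

Always include sequenced controls, because incomplete digestion mimics a het. If no enzyme suits, run two allele-specific PCRs per fish, with primers ending across the deletion site. These can misprime, making homozygotes look like hets. Hotter annealing or lower MgCl₂ (around 0.8 to 1.0 mM) may fix that, but results vary, so test both on your controls.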